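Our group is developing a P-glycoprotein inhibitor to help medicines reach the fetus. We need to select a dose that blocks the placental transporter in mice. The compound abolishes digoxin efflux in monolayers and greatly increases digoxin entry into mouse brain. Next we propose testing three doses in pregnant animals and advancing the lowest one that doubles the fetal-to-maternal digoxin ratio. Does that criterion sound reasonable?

Even a perfect inhibitor would probably fail it, because eliminating P-gp should raise that ratio less than about 1.5-fold. Digoxin, being narrow and slow to cross lipid, is thought to travel through gap junctions between the mouse placenta's two syncytia, missing the transporter located between them.

Rank doses with paclitaxel, whose width and lipophilicity give you roughly a sevenfold window on day 17.5.

1. Include vehicle and knockout groups to establish that window yourselves, as the supporting evidence is thin.
2. Run paclitaxel subcutaneously at about 3 µg/h for 48 hours, maintaining inhibition and confirming stable concentrations.
3. Quantify fetal and maternal plasma down to 0.2 ng/mL.
4. Multiply each concentration by its unbound fraction, measured by equilibrium dialysis in every arm, before taking ratios. Your compound might displace bound paclitaxel.
5. Estimate remaining activity as (R/F − 1)/(R − 1), where F and R are the inhibitor and knockout fold increases over vehicle.

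Do not project these gains onto human placenta, which has one syncytial layer and much less P-gp at term.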